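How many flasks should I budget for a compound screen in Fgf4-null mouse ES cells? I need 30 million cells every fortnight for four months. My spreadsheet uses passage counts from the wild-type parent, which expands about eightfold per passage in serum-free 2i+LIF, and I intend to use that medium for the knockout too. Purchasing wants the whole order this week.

Add fetal bovine serum to that order. Your spreadsheet could badly overestimate supply, since months in serum-free 2i+LIF can leave Fgf4-null cells dividing much more slowly than wild type, despite MEK being inhibited in both.

Keep stocks on fibronectin in 2i+LIF with 10% serum, and go serum-free at least one day before each screening run to clear serum signals.

The evidence is informal and gives no dependable growth rate, so measure the knockout's fold expansion per passage, F. Budget flasks to seed at least 30 million/F^k cells, k passages before each run.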